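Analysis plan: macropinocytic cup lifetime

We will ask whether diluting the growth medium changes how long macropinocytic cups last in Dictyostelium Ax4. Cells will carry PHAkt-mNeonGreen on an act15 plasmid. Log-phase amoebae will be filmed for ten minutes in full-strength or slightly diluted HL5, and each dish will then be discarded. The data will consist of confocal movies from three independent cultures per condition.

The reporter will be used as designed. Plasmid-expressed mNeonGreen that stands alone or follows its partner can fade when Ax4 develops into slugs, with results varying among laboratories. All our movies are of growing amoebae, in which this fusion works, so neither a different tag nor a developmental control is needed.

We will subtract background, track each cup from the appearance of its fluorescent patch to closure, and calculate the median lifetime per culture. We will then compare the two media, treating cultures as the independent replicates.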